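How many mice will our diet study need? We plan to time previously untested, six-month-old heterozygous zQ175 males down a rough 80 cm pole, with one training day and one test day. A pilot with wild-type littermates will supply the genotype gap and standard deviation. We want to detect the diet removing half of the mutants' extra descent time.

Practice from earlier testing is a common concern, but your animals will have had none. Your calculation does assume that a shorter time means greater skill, and whenever something else improves a score, the group with more of it looks too good. BACHD and young N171-82Q mice can outpace controls despite motor deficits, possibly by sliding or braking badly. To reverse your target, such effects would have to outweigh slowing in your model at your age. Heterozygous zQ175 mice at six months, however, are expected to be slower. Pole results differ among laboratories, and your planned pilot will check the sign anyway.

Go ahead with n = 16σ²/(fΔ)² per group, for 80% power at a two-sided 0.05. With f = 0.5 and a gap Δ of twice the standard deviation σ, that means 16 mice.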